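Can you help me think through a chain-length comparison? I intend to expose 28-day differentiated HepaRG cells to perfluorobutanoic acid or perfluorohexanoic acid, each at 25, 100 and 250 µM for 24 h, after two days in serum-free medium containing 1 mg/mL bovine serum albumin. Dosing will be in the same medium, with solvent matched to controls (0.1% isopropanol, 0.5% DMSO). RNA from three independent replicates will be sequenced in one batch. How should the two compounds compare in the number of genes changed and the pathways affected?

I start with what sequencing registers, which is relative transcript abundance in the cells still attached. Both acids can activate PPARα, and the six-carbon compound is generally the more potent, although both are weak compared with longer-chain relatives.

Could dying cells supply the apparent response? That would require appreciable injury at 250 µM within a day, whereas these short-chain acids generally need millimolar concentrations to kill liver cells. Buffered medium should also absorb this much acid. Injury would appear as stress transcripts and loss of hepatocyte markers, mainly at the top dose. A parallel viability reading would document this, but I don't expect death to drive the comparison.

Could albumin hide the difference by binding perfluorohexanoic acid more strongly? At 1 mg/mL there is only about 15 µM albumin. Even two or three occupied sites per molecule would leave most of the 100 and 250 µM doses free, and these short chains bind fairly weakly. Binding might soften the 25 µM response, but is unlikely to reverse the ranking.

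If neither compound did anything, I would see a few scattered hits with no dose trend. The solvents and serum withdrawal affect expression, but the controls share them, so they would not create a coordinated, dose-dependent lipid response.

I therefore expect perfluorohexanoic acid to change more genes and to start acting at a lower concentration, with the clearest separation at 100 to 250 µM. Both responses should be modest, with little at 25 µM, and perfluorobutanoic acid may show little until the top dose. The pathways should largely overlap, centring on PPARα signalling, fatty acid oxidation and ketogenesis, with genes such as PDK4, CPT1A, HMGCS2 and PLIN2. Extra pathways for perfluorohexanoic acid would most likely reflect greater potency carrying more genes past the significance threshold.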